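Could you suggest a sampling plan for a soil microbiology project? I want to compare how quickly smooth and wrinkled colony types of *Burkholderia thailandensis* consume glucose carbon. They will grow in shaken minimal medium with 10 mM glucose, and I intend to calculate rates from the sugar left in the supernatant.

Glucose can vanish while its carbon stays in the medium. In shaken, citrate-supplemented RPMI, the related *B. pseudomallei* temporarily leaves roughly 30–90% of supplied glucose there as gluconate, even without an annotated glucose dehydrogenase. Your species and medium may behave differently.

For both colony types, assay glucose, gluconate and 2-ketogluconate initially, then with glucose half gone and nearly gone. If both acids are negligible, keep your calculation. Otherwise, take rates from the fall in molar glucose plus gluconate over time, adding any 2-ketogluconate as a correction of unproven accuracy.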